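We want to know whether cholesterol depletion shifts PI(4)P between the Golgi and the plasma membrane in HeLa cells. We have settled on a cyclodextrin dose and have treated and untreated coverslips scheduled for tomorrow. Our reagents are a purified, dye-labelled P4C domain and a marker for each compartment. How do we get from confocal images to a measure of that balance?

Brightness depends on how much unoccupied lipid survives processing and is reached by the reagent. Antibodies mainly report Golgi PI(4)P after digitonin and plasma membrane PI(4)P after saponin. Recombinant SNAP-P4C reports both, plus endosomes, so splitting coverslips would only destroy the pairing.

Therefore, fix in warm 4% paraformaldehyde/0.2% glutaraldehyde, quench, and stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA. Wash cold and post-fix. For each cell, calculate (Golgi mean − background)/(plasma membrane mean − background). Detection efficiencies may differ, so this index is relative. Confirm that it responds to PI4-kinase inhibitors.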